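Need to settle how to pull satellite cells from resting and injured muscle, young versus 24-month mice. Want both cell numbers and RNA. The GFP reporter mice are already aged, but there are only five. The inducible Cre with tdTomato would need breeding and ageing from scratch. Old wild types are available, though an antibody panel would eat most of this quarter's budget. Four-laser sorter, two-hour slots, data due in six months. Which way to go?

Use the five aged reporters, assuming GFP marks satellite cells, as with Pax7. The Cre mice can't age in time.

1. Pilot on young reporters, confirming that sorted cells are Pax7 or MyoD positive after injury.
2. Injure one tibialis anterior with 50 µL of 1.2% barium chloride and harvest around day three. The opposite leg provides resting, though mildly alerted, cells.
3. Sort one old and one young mouse per slot, with viability dye, counting beads and an old wild type to set autofluorescence gates.
4. Report cells per milligram, checked against Pax7 sections, and sort straight into lysis buffer for low-input RNA-seq.

Buy the panel (VCAM1, CD31, CD45, Sca1) only if GFP separates poorly or you need more animals or timepoints.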